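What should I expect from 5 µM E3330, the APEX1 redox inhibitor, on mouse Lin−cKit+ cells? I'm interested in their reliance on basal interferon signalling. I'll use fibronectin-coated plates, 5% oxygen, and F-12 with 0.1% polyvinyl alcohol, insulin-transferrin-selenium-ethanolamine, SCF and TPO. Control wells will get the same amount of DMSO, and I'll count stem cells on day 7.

Best answer: Solvent toxicity is the usual worry, but your matched DMSO control covers it.

Inhibiting one pathway and reading overall growth does resemble experiments in which a redundant mechanism covers up the damage. The adhesion protein vinculin, for instance, stays largely closed after one internal contact is weakened, because another still grips. Such concealment requires something to take over. For stem cells in albumin-containing media like SFEM, that is probably the inflammatory cytokines that accumulate as the culture differentiates, and E3330 appears inactive there.

Your recipe contains no albumin, however, and polyvinyl alcohol medium keeps those cytokines low. You already have the conditions in which this dependence shows.

Go ahead as written, replacing two-thirds of the medium, with inhibitor, every two to three days. Count absolute Lin−Sca-1+cKit+CD150+CD48− cells, and expect roughly half the vehicle yield.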